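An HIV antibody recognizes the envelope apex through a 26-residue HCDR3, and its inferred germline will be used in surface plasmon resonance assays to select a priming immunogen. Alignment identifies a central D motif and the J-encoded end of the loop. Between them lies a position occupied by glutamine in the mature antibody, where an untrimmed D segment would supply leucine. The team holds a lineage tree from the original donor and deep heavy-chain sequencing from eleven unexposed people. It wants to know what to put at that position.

Begin with how a junction forms. A developing B cell trims its D and J segments and adds untemplated nucleotides between them. A boundary codon can therefore come from D, from added bases, from J, or from a mixture. Across many cells, this produces a distribution of amino acids whose peak need not be leucine or glutamine.

The lineage tree leads back to one outcome of that process. A vaccine, however, must engage the outcomes in other people. If one residue has to represent them, the most frequent one matches the most precursors. Defaulting to glutamine risks carrying over a benefit of maturation and overrating weak immunogens.

Unexposed repertoires sample the distribution we need. They must be deep, since suitable long loops may occur less than once per million sequences.

To collect comparable junctions, first restore the clearly templated D and J residues. Form an amino acid query spanning the D motif through the J-encoded end of HCDR3. Fix the spacing and anchor the end so that the position means the same thing in every match, and place a wildcard there. Permit germline or mature residues at mutated D sites. Leave the V-D junction open, because it comes from a separate joining event. Start with 26-residue loops and broaden the length range if few match.

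Clonal expansion copies a junction without creating a new one, so count each clonotype once per donor. If n(a) is the count for amino acid a and N is the total of all matches counted this way, then f(a) = n(a)/N. Calculate this for all twenty and choose the highest, whatever its expected effect on binding.

A population preference should recur across donors and independent clonotypes and persist when any donor is excluded. Check this, and call sparse or near-equal counts uncertain.

This reasoning has little experimental backing, and neither the general size of the bias nor a benefit to human priming is established. The construct remains a single junction, possibly with other mature residues, so test selected immunogens against a range of natural junctions.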